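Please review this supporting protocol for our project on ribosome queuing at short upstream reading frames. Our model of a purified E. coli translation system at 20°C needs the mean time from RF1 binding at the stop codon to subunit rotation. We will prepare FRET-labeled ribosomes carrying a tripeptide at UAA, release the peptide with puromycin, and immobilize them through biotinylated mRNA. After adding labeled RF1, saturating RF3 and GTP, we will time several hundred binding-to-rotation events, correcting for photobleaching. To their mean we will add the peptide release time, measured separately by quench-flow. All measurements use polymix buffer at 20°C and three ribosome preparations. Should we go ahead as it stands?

The interval I need runs from RF1 binding to a ribosome that still carries its peptide through to rotation. The protocol builds it from two pieces, so I have to ask whether they add up to that event. Buffer and temperature match, photobleaching is corrected, and several hundred events across three preparations should give adequate precision. Saturating RF3 should make the wait for its arrival small, and mRNA tethering is unlikely to disturb termination much.

What state does the fluorescence clock start from? Puromycin leaves deacylated tRNA in the P site before RF1 arrives. Such ribosomes can already fluctuate between rotated and nonrotated states, and RF3 with GTP can act on them without RF1. In real termination, RF1 meets a nonrotated ribosome bearing peptidyl-tRNA, recognizes the codon, opens into the catalytic center and triggers hydrolysis. The puromycin experiment therefore times RF1 binding to a different mixture of states, some possibly already occupied by RF3.

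The sum could still work if RF1 quickly settled into the same state it occupies after catalyzing release, and everything thereafter proceeded identically. RF1 does stabilize the nonrotated state, which makes that conceivable, but nothing here establishes it. Codon recognition and opening would be counted in both measurements, while any slow rearrangement or peptide departure following RF1's own catalysis could be missed by both, since a chemical quench reports bond cleavage. These errors have opposite signs, and I cannot assume they are small or cancel. More events would only sharpen a potentially biased mean, which then sets how long a ribosome blocks the queue.

That risk is unnecessary, because the same reagents can measure the whole interval directly. I would not go ahead as written. I would omit puromycin, deliver labeled RF1, RF3 and GTP to immobilized ribosomes still carrying the tripeptide, and time binding to the first rotation, including only ribosomes that were stably nonrotated beforehand. That mean already contains peptide release, so it goes into the model without the quench-flow time added.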